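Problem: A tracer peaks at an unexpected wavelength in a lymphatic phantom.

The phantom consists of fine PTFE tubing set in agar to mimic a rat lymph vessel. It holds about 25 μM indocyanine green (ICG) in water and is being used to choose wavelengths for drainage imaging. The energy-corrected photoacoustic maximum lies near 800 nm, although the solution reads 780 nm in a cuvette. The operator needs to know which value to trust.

Check the vessel's cross-section against sulfate controls before choosing wavelengths. PTFE collects aqueous ICG on its surface, where the dye appears to aggregate. This produces a hollow-looking image, evens out the two bands and moves the maximum roughly 20 nm redward. Energy correction leaves all of this intact.

1. Match copper and nickel sulfate to the tracer's peak absorbance, and measure each cuvette spectrum, A.
2. Image all three alongside water, using identical tubing and comparable illumination.
3. Compare the images. If only ICG looks hollow, adsorption is indicated. If every absorber does, examine bandwidth and reconstruction.
4. Average each tube with its wall and remove background to get S.
5. Compute P(λ) = S(λ) × A_copper(λ) / S_copper(λ).
6. Compare shapes with the cuvette curves. Correct nickel with incorrect ICG points to the tracer and tubing.

A shifted curve from a ring should not represent ICG in lymph. Test other tubing, looking for a filled image and cuvette agreement. Evidence for the shift's size is thin, so measure it in your own phantom.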